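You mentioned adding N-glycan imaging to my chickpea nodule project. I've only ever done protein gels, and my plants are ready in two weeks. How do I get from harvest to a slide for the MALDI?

The usual route is to fix, embed in paraffin, section, then spray on enzyme and matrix. Ask for paraffin specifically, as unfixed frozen nodule sections can give no glycans. Allow about a week, and book a histology service and your MALDI facility now. Order PNGase H+, since the usual PNGase F misses plant glycans with core α1,3-fucose, and horseradish peroxidase as a control.

At harvest, rinse and halve pink nodules from at least three plants. Put them straight into 4% formaldehyde in PBS in a fume hood, apply vacuum for 20 minutes and leave overnight at 4 °C. Transfer to 70% ethanol. Ask histology for 7 µm sections on polylysine-coated conductive ITO slides, plus a stained neighbouring section.

Bake for an hour at 60 °C, dewax in xylene and rehydrate through graded ethanol. Steam for 30 minutes in 10 mM citraconic buffer, pH 3, which opens up the proteins much like boiling a gel sample. Dry in a desiccator without rinsing in water, so the tissue stays acidic for the enzyme, then add a spot of boiled peroxidase.

Have the facility spray enzyme in its recommended acidic conditions, starting near 0.1 mg/mL, with one section covered as a blank. Incubate humid at 37 °C for two hours, extending if signal is weak, then spray 7 mg/mL CHCA matrix. A peak at m/z 1211.4 in the peroxidase and treated tissue, but not the blank, means it worked.

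This preparation may not work equally well everywhere, so check it on an early nodule, and freeze spares at −80 °C for extracts in case imaging disappoints.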